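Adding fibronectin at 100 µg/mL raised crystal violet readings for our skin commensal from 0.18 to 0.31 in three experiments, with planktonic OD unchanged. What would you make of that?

My best bet is that fibronectin is increasing attachment. Many skin bacteria bind it, and a reproducible rise of about 70% with unchanged planktonic OD fits adhesion better than extra growth. The absolute difference is only 0.13, though, so stained protein could account for some of it.

One more experiment should separate the main possibilities:

- Run cell-free wells with and without fibronectin, if you haven't already. If they differ by about 0.13, background could explain the result. Microscopy or colony counts from scraped wells will confirm whether more cells are attached.
- Compare soluble fibronectin with wells coated at 10 µg/mL overnight at 4 °C and then rinsed. If coating is enough, the cells are probably binding immobilised fibronectin. If only soluble protein works, look for clumps, since it can bridge cells together.
- Test 1, 10, 30 and 100 µg/mL alongside matched BSA and the stock buffer. A dose response unique to fibronectin argues against a general protein or buffer effect.

I'd also stain a duplicate plate after two hours, because an early difference points to initial attachment, while a later one suggests accumulation. Thaw the fibronectin without vortexing, as it readily forms aggregates that can hold dye.

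If the blanks are low and cell numbers agree, you can reasonably report that fibronectin modestly promotes biofilm formation under these conditions.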